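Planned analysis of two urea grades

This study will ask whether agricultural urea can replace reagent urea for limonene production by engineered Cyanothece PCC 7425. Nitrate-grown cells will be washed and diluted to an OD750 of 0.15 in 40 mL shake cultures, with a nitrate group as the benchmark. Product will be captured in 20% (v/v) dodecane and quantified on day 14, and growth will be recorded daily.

A quick run with every flask overlaid on day zero would charge the feedstocks with a loss that is partly due to the collection procedure. At this density, immediate dodecane impairs growth and limonene recovery on urea while making little difference to growth on nitrate. A healthy benchmark would therefore give no warning.

Both urea groups will instead receive their solvent at 72 hours, which moderates the loss. The benchmark will receive it at inoculation. Each urea flask will get 1 mM at the start and on days 4 and 8, and each nitrate flask will get 2 mM on those days. Companion flasks without dodecane will show how each feed supports growth alone.

The endpoint will be total limonene in the overlay divided by 0.040 L, as normalising to biomass could mask a smaller crop of cells. Even on this schedule, urea yields reach about half the benchmark at best, so a gap of that size will not count as evidence of fertilizer impurities. We will accept or reject the agricultural grade by comparing it with reagent urea, both overlaid at 72 hours.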